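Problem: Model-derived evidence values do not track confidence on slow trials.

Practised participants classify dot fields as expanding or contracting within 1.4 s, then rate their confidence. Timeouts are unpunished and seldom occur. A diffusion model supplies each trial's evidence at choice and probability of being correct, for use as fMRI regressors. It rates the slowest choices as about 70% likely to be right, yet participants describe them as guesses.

Explanation: The participants may be right. Fixed bounds assign the same evidence to every choice, whereas people facing a learned cutoff can commit on steadily less, penalty or not. Accuracy then sinks to approximately chance at the cutoff, including on easy trials, and your regressors overstate late evidence.

Diagnosis: This pattern is not found in every lab, so confirm it locally. For each participant and condition, count timeouts and regress correctness on response time (RT) using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Hold b1 nonnegative and select a by grid search on squared error. Inspect the group interval at 1.4 s. A marked drop to around 50% with hardly any timeouts points to urgency, because drift variability alone would need many more timeouts to get there.

Remedy: Refit with a common growing urgency signal in both accumulators, leaving its offset and shape free. Allow variable drift in both models. Rebuild the regressors from the new model if it better captures timeouts and late accuracy. BIC alone is insensitive to those trials.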